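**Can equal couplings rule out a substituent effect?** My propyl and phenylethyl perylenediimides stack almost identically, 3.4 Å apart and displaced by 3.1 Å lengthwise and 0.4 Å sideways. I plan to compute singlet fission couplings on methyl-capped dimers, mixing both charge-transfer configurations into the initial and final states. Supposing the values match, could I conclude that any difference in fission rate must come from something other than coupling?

**Best answer:** Most readers will ask about charge transfer, which typically raises the coupling tenfold, but you have included it. The difficulty is that your simplification erases the very thing that distinguishes the samples. It presumes that peripheral groups only position the molecules, although a group resting on a neighbour may also take part in their interaction.

Once capped, your dimers are practically the same input, so a match is nearly guaranteed. Yet at these displacements the real chains are likely to overhang the partner's core, and you might dismiss coupling without having tested it.

Even at fixed packing, and with excitation energies barely changed, overhanging chains can alter the coupling up to twofold in size, probably through their hydrogens' contacts with π carbons. Rebuild each dimer with at least ethyl, following that crystal's own chain conformation and including every contacting atom. Test each against its complete substituent at one level you can afford, and extend any cap that fails before comparing the two compounds.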